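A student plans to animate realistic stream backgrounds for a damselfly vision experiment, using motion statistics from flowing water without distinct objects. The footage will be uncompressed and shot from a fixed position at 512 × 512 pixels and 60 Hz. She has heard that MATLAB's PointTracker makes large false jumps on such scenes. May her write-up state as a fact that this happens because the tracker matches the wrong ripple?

**1. Can she present that explanation as established?**

No. She can say plainly that the usual 31 × 31 window and three pyramid levels produce false jumps on this kind of water. Their cause is unknown, and confusion between ripples is only a possibility.

**2. Would fewer jumps with a 129 × 129 window and one level prove it?**

It would not. That combination does reduce jumps, while running more slowly, but a large window might simply average away quick local movement, including real movement. Two settings also change at once, so either could account for the entire improvement.

**3. What should she use for the animation, and what should she write?**

False jumps would put artificial jerks into her backgrounds, and a 0.25-pixel forward-backward threshold would leave few tracks to build them from. She should choose the 129 × 129 window, one level and an 8-pixel threshold, describing that threshold as workable rather than optimal. Her write-up should say that the window and depth were chosen to reduce false jumps, and leave their cause open.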